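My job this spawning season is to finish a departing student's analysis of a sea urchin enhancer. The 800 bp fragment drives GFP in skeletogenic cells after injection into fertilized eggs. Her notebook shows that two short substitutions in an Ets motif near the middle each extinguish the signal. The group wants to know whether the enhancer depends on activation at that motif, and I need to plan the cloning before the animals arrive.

I know that the enhancer fails with an altered motif in place. I do not yet know whether it fails when the region is absent. Both mutations might spoil a local protein assembly in a way that blocks everything else, so their agreement cannot answer that.

I will first make two different substitutions covering the full motif and preserving length. The crucial additions are nested deletions of its neighborhood, perhaps 80 and 140 bp. Removing only the motif might just damage the assembly again. Because the site is central, these must be internal deletions, and altered spacing will complicate any loss I see.

Each egg batch gets a wild-type comparison. I will count expressing embryos out of all those carrying the construct, and note brightness and pattern by tissue.

If both kinds of change lower expression, I have support for activation, allowing for lost neighbors and spacing. If only deletions lower it, other removed sequence probably contributes. If neither does, I will look for redundant sites and repeat the substitution in an active fragment without them.

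If substitutions are dark but a deletion glows, the remainder can manage without this input, and I have two explanations to pursue. To test local disruption, I will flip about 70 bp around the motif, with and without a substitution, and use a second pair of breakpoints to check junction effects. A rescued mutant supports disruption as long as the unmutated flip is active. There is little precedent for this rescue and the mechanism is unproven, so urchins may differ.

Alternatively, my deletion may have removed both an activator and a repressor it normally counters. Before discounting activation, especially if flipping rescues nothing, I will mutate adjacent sites singly and together with the Ets substitution. Raised or recovered expression would suggest that repressor.

Whether the native gene can spare the region is a separate question requiring genome editing.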